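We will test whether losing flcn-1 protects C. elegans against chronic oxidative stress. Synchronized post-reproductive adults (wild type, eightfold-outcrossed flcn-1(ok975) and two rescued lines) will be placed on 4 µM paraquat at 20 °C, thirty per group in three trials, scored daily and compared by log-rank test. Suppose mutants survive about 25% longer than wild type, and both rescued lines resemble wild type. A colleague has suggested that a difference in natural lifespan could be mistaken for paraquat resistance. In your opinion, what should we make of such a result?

My first question is what these worms would be dying of. If paraquat kills them well before old age does, survival mostly measures resistance and a difference in natural lifespan matters much less. So the colleague's point turns on the dose.

Chronic paraquat killing assays in C. elegans generally use a few millimolar, partly because the worms take it up poorly. The stated 4 µM is about a thousandfold lower. Even around 100 µM, paraquat tends to extend life, if anything. Post-reproductive adults may be more vulnerable than young ones, but I can't see that bridging such a gap. I'd expect them to live out roughly their usual remaining one to two weeks at 20 °C and die of ageing.

How large a lifespan difference would then be needed? The clock starts late, which magnifies percentages. If exposure begins around adult day seven and wild type die around day seventeen, a 25% gain in remaining survival is only two and a half days, or about 15% of adult lifespan. Those are rough figures, but that is quite plausible for a gene tied to AMPK signalling and autophagy. Outcrossing and the two rescued lines make a background mutation unlikely, but rescue would reverse a longevity effect just as it would reverse resistance. The log-rank test can't separate them either.

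I would take the result as evidence that losing flcn-1 extends late-life survival under these conditions, most likely through ordinary longevity, and I would not claim protection from oxidative stress. First I'd check whether 4 µM is a slip for 4 mM. If it really is micromolar, I'd repeat at a dose shown to shorten wild-type survival substantially, starting around 4 mM, with all four strains also on paraquat-free plates. Resistance would be supported if paraquat harms the mutants proportionally less, relative to their own untreated survival, and rescue removes that advantage.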